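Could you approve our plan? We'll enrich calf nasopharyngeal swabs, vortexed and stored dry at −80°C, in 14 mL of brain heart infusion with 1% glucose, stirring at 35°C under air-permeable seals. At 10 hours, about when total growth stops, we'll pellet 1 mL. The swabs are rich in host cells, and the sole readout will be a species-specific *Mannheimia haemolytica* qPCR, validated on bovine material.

Most people would worry about cattle DNA, but your assay is already validated against that background.

More interesting is the single harvest tied to overall growth, because a shared cutoff can make a slow performer look incapable. The ion channel polycystin-2, expressed in frog eggs, appears dead at the usual three days although it gives currents at seven. The equivalent in your broth is *Histophilus somni*, which can grow there without its textbook CO₂ and supplements but peaks near 14 hours. Anyone seeking it should time the harvest from its own curve in known positives.

For that error to arise, though, the target must still be rising when you collect it. Your only target is *M. haemolytica*, which plateaus at about 8 hours under these conditions, ahead of the community as a whole. Go ahead with the 10-hour pellet and your usual qPCR controls.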